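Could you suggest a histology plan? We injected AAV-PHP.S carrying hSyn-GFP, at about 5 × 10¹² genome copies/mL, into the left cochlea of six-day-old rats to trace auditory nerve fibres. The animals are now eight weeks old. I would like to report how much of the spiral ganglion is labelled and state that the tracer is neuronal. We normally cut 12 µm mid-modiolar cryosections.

Count inner hair cells too. Despite hSyn, this vector can label most of them in neonatally injected gerbils. Rats may differ, but your cryosections catch too few hair cells to tell.

Cut roughly 220 µm vibratome sections perpendicular to the modiolus, keeping one per turn with a hair cell row and its neurons. Stain for GFP, calretinin (hair cells) and parvalbumin (neurons), then collect confocal stacks. Score hair cells positive above the non-neural background mean plus two standard deviations. Report positive and total counts for both populations before calling the tracer neuronal.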